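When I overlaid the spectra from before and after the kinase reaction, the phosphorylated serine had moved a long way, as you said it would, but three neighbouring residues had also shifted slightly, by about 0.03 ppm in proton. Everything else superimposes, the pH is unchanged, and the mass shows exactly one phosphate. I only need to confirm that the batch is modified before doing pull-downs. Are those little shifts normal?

Yes, they're normal. A phosphate adds charge and slightly changes local hydrogen bonding and backbone conformation, so residues on either side commonly move by a few hundredths of a ppm, and sometimes more. One large serine shift, a few small neighbouring ones, an otherwise unchanged spectrum and one phosphate by mass are just what a clean, single-site modification looks like. If the original serine peak has essentially gone, the reaction is also complete, and you can go ahead.

For the pull-downs themselves:

1. Remove the kinase and ATP if you haven't already, so that they can't phosphorylate anything else in the mixture.
2. Include phosphatase inhibitors if you're using lysate, for example 10 mM sodium fluoride and 10 mM beta-glycerophosphate, and keep everything cold.
3. Run the same amount of unphosphorylated protein alongside, plus beads alone, to show which binding depends on the phosphate.

Keep the overlay as your reference for checking later batches.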